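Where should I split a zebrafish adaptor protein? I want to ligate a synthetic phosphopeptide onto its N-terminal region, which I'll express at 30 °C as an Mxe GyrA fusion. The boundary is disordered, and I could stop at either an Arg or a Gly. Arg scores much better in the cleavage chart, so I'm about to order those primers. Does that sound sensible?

Best answer: I'd stop at Gly and keep Arg as the backup. Easily cleaved junctions can also hydrolyze inside the bacteria, so nearly half your fragment may be unligatable by harvest. Gly tends to lose a tenth or less, and still releases well given 200 mM MESNA in strong HEPES buffer (pH 7.4, room temperature, at least 12 hours).

Not every lab finds this, so try a small culture first. Compare mass-corrected fusion and free intein bands on a thiol-free gel, then check how much thioester you actually recover.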